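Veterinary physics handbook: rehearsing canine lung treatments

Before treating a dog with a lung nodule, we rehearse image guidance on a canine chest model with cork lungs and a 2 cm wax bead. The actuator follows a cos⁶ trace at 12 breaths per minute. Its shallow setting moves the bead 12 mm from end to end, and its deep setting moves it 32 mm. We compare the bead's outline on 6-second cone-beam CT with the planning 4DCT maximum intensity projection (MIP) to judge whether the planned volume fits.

The deep setting carries the bead farther than its own diameter on a trace that dwells at exhale. Few projections record the inhale positions, so expect them to drop out of the outline.

1. Halve the travel to obtain amplitude A, because the limits below are measured from center. Our settings give 6 and 16 mm.
2. Compute V = πd³/6 and V + πd²A/2 for diameter d to check the MIP independently. The bead occupies 4.2 cc and sweeps 8.0 or 14.2 cc.
3. Predict each setting separately, because failure is abrupt. Amplitudes through 10 mm should match the MIP, whereas 15 mm or more leaves about 1.2V. Deep breathing should thus give the smaller outline, around 5 cc.
4. Use −600 HU and one lung window for manual cleanup, so that outlines are comparable.
5. Match on the stationary chest and confirm with a 60-second acquisition, which samples inhale from many directions.
6. Never shrink a plan to fit the collapsed outline, because the bead still travels the whole path.

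These limits come from phantoms on one scanner model and are unverified in living animals.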